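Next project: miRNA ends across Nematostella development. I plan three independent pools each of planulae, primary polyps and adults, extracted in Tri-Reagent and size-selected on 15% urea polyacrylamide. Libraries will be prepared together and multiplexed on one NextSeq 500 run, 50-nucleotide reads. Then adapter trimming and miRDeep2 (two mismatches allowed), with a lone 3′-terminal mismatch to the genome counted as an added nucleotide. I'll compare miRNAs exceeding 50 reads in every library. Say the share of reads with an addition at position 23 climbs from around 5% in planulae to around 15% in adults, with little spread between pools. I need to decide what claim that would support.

Let's start with what we actually count: a ligated RNA whose 23rd and final base disagrees with the genome. If nothing were ever added, we could still get that from a miscalled base or leftover adapter. But those errors would have to contribute ten extra percentage points in adults alone. Miscalls this early in a read are roughly a percent or less, and our libraries share preparation, run and trimming. Without additions, we'd expect a low, flat background across stages. A genomic variant would affect only particular miRNAs and would also appear internally in longer reads, so it is an unlikely general explanation.

Next we ask what could hide the signal. Additions that match the genome are invisible, and Nematostella miRNAs carry 3′ methylation that can reduce ligation. Both make our percentages inexact. For ligation to create the whole trend, though, recovery of tailed relative to untailed molecules would have to shift more than threefold between stages. A shared protocol makes that less likely than a real change in the RNA ends.

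Then we look at the denominator. The 50-read cutoff gives us the same miRNAs throughout, but not in the same proportions. If one miRNA that is always half tailed rose from 2% to about 24% of reads, it could supply the whole increase. That is plausible in development, so it limits how we explain a pooled figure. We can settle it with the same data by comparing each miRNA with itself across stages.

We can therefore claim that the share of sequenced miRNAs carrying a non-templated nucleotide at position 23 rises reproducibly, about threefold, from planulae to adults. If the rise also holds within individual miRNAs, we can say their 3′ modification is stage dependent. We haven't shown greater transferase activity or a functional effect, since turnover and tissue composition also shape these steady-state shares.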